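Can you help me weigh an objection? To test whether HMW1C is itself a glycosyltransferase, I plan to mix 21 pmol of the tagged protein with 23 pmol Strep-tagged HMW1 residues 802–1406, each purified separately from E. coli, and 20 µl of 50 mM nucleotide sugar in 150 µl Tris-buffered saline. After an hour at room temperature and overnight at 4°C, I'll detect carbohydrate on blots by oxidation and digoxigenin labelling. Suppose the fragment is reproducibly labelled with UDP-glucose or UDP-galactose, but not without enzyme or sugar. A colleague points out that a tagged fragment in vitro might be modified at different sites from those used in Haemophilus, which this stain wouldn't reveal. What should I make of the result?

The stain responds to aldehydes formed when periodate oxidises neighbouring hydroxyl groups on sugars. It reports carbohydrate at a band without identifying the residue carrying it, so your colleague is right that it cannot reveal the sites. A truncated substrate might well be modified somewhat differently from the native protein. But transfer to any site still requires transferase activity, so even a completely different pattern would leave your question answered.

What matters more is whether you could get this signal if HMW1C had no such activity. Free nucleotide sugar, at roughly 7 mM, is oxidisable, but should separate from the protein on a denaturing gel. Chemical glycation, carbohydrate carried over with the fragment, or background oxidation of the protein would also appear without enzyme, while preformed carbohydrate in the enzyme preparation would appear without sugar. Your negative lanes exclude these. HMW1C might label itself and run near the fragment, so confirm the band's identity with an enzyme-plus-sugar lane or Strep detection if they are poorly resolved. Even self-labelling, however, would point to transferase activity.

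A contaminating E. coli enzyme is the remaining alternative. It would have to co-purify specifically with HMW1C and attach hexoses from both donors to this foreign protein. Ordinary laboratory strains aren't known for that activity, so I consider it unlikely, although a mock purification would address it cheaply.

I would take the result as good evidence that HMW1C is itself a glycosyltransferase, able to modify the HMW1 fragment using UDP-glucose or UDP-galactose without any other Haemophilus protein. The objection limits only the further claim that you have reproduced the native modification pattern. If you want to make that claim, map the glycopeptides by mass spectrometry and compare them with HMW1 from Haemophilus.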